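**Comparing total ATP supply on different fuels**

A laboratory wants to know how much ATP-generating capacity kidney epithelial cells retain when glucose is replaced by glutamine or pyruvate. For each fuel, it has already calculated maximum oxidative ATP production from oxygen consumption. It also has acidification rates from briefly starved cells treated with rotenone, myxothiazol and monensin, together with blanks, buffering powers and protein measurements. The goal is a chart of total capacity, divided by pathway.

Most people would convert all the acid remaining after the drugs into glycolytic ATP and stack it on the oxidative maximum. This can credit sugar-free cells with a glycolytic reserve they may not possess. They can show a residual signal of uncertain origin, around a sixth of the glucose value, which may make up a quarter or so of their calculated total. These proportions have narrow support and must be measured locally.

Divide blank-corrected acidification by each medium's buffering power, convert at one ATP per proton, and normalize to protein. Respiratory acid is zero here, so correcting for it removes nothing. Denote the glucose result G and each sugar-free result B. Report B/G, and label B as apparent capacity, since it does not show that either fuel supports glycolysis.

Now draw the chart twice. With O as each fuel's oxidative maximum, compare O + B with O for sugar-free cells, and O + G with O + G − B for glucose, working within each experiment. The second chart is a sensitivity estimate, because the background may differ when glucose is present. Keep the conclusions that both charts support.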